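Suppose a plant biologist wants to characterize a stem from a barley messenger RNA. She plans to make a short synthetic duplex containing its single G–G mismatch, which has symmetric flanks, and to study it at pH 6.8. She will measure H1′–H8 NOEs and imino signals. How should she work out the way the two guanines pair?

A weak H1′–H8 NOE indicates mainly anti only when the H8 and H1′ peaks are sharp and at full intensity.

**1. What should she examine first?**
She should examine linewidths. At pH 5.4, similar duplexes can show broad peaks and two upfield iminos, probably reflecting a Hoogsteen pair whose guanines trade syn and anti roles. One imino would be exposed, so seeing both doesn't establish two bonds. At her pH, this is a risk to check.

**2. What if H8 is broad?**
She should withhold anti restraints, record imino and aromatic spectra at several temperatures well below melting, and run a short-mixing NOESY where H8 is narrowest. Sharpening or splitting, with an NOE clearly exceeding those of Watson–Crick guanines, reveals a hidden syn base.

**3. What if temperature settles nothing?**
Her first option is to replace one mismatched guanine with N1-methylguanosine and look for a downfield C8 shift. The methyl might force syn, so she must compare both duplexes' remaining iminos. She should adopt the analogue as a model only if those are nearly unchanged.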